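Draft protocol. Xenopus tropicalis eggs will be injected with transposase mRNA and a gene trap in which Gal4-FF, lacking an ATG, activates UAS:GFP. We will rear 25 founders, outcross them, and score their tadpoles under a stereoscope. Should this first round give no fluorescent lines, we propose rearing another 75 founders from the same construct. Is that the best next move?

Comments. The fallback adds attempts while keeping a reduced-strength component that is supplied only sparingly. Repetition helps when successes are rare. It may help very little when successes occur but are too faint to register.

In this vector, an attenuated activator is produced solely as a fusion at the trapped gene's level. In zebrafish, that arrangement can yield no lines, probably because reporter output stays below detection. This is known from one backbone and is only a suspicion in frogs, but you risk spending a second generation on equally invisible insertions. Gal4-VP16 is the better default, as its feared toxicity is not apparent in zebrafish fusion traps. I would do the following, preferably before the first round.

1. Replace Gal4-FF with Gal4-VP16, changing nothing else.
2. Inject both plasmids into siblings at equal doses, with and without transposase mRNA.
3. Image at one stage and exposure. If the activator is limiting, VP16 should be clearly brighter, with the transposase-free controls dark.
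4. Confirm that the VP16 tadpoles develop normally, and rear the brightest. Rear Gal4-FF founders only if they match them.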